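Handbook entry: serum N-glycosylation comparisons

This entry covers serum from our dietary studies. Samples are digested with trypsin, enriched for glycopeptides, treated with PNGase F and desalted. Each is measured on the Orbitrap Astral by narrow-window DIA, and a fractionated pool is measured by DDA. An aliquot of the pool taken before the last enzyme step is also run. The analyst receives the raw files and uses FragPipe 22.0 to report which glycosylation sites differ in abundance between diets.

A library-based DIA search can quantify only the peptides that survive export into the library. FragPipe 22.0's default glyco-N-DIA workflow keeps only modifications with UniMod identifiers, which can remove almost half of intact glycopeptide identifications. Extra runs and longer glycan lists cannot undo that, so intact samples are best explored by direct DIA searching in Byonic with MS1-derived precursors.

Our samples, however, have been treated with PNGase F. It removes the glycan and leaves a deamidated residue, a standard UniMod modification. The ordinary DDA library is therefore the right choice.

1. Search the pooled DDA fractions as ordinary peptides, allowing asparagine deamidation (+0.984 Da) and methionine oxidation. No glycan list is needed, because the sugars have been released.
2. Filter to a 1% false discovery rate. Wrong identifications admitted here would be sought in every sample.
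3. Mark candidate sites only where the deamidated asparagine lies in an N-glycosylation motif. Deamidation also happens spontaneously, so the mass shift alone is insufficient.
4. Search the untreated aliquot with the same settings. Flag sites already deamidated there, since their signal cannot be credited wholly to the enzyme.
5. Export the library with the standard settings. Both variable modifications have identifiers, so the builder needs no alteration.
6. Quantify the DIA files against that library at a 1% false discovery rate. Using one library gives every sample the same set of targets.
7. Normalize the intensities and compare diets, correcting for multiple testing because many sites are examined together.
8. Inspect the spectra behind important changes. Choosing the wrong isotope peak adds about 1.003 Da, which can be mistaken for deamidation.
9. Report the results as abundances of formerly glycosylated peptides. These depend on both protein level and site occupancy, and they do not reveal which glycans were attached.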